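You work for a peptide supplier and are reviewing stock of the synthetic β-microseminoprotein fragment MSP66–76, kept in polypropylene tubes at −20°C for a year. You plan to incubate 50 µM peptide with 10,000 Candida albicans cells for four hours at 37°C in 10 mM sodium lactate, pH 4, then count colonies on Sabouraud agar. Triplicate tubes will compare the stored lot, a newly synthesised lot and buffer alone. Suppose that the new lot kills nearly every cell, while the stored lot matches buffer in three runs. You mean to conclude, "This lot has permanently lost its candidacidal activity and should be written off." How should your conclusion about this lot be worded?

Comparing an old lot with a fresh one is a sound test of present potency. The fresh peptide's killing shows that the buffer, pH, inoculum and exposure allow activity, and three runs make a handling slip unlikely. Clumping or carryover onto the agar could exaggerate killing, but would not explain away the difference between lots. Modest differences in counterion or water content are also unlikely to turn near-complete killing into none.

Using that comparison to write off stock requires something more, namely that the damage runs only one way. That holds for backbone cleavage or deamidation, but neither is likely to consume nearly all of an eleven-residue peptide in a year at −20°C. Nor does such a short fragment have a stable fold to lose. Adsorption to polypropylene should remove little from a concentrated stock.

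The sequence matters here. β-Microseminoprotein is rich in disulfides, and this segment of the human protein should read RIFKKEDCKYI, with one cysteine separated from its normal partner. The buffer contains only 10 mM sodium lactate, so the peptide is tested in much the state in which it left the freezer. That cysteine could have formed dimers, although dimers of antimicrobial peptides often remain active. Beside it sit a glutamate and an aspartate, which could help bind a metal ion, and the assay includes no strong chelator to remove one.

Chemistry alone would not make metal binding the favourite, especially as acidity weakens it. The reason to test it first is empirical. This fragment is inhibited by calcium, and activity that fades in frozen storage tends to return with roughly equimolar EDTA. The evidence on how fully it returns is thin, and calcium's role in storage is inferred. A few extra tubes would show whether this lot responds, provided any killing by EDTA itself is accounted for.

Write: "The stored lot was inactive under the conditions tested, but reversible inhibition, possibly by trace calcium, has not been excluded." Writing it off now risks discarding usable stock. Hold it and compare 50 µM peptide plus 50 µM EDTA with EDTA alone.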